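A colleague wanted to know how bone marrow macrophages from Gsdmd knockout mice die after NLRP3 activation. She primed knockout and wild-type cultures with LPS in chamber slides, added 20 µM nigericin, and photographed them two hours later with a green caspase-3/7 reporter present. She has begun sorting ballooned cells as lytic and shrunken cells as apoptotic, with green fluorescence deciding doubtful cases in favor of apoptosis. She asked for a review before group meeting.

The most useful change is to repeat the imaging with ATP. Nigericin can make these knockouts look necrotic while their apoptotic caspases are active, probably through its own osmotic effects. Her tally could miss enough apoptosis to reverse her conclusion. Her tiebreaker also fails, because pyroptotic cells turn green too.

She should prime both genotypes with 100 ng/mL LPS for three hours, adding the reporter and 0.1 µg/mL propidium iodide (PI) two hours before stimulation. After a baseline image, she should add 5 mM ATP and photograph immediately, then every few minutes, continuing past two hours in some chambers.

For each cell, she should subtract reporter onset time from PI onset time, letting the wild-type spread define simultaneous. Shrinkage and fragmentation with a clearly positive lag mean apoptosis, even if lysis follows. Swelling with simultaneous signals means primary lysis, and conflicting cells are ambiguous.

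ATP itself causes transient blebbing, which she should not count as death, so she needs an ATP-treated, NLRP3-inhibited control. Laboratories have had mixed results with this trigger difference, and she should check it in adjacent chambers.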